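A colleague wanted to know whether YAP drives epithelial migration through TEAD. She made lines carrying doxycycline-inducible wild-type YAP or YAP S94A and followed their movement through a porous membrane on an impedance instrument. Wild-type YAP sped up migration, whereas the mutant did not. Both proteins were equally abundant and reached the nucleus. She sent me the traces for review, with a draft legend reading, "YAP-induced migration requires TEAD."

Deplete TEAD in the wild-type YAP line before keeping that legend. S94A disrupts TEAD binding, but it also weakens association with serum response factor (SRF), so it can abolish a response that needs no TEAD. Normal abundance and nuclear entry cannot rule this out. Her traces show only that the mutated region matters.

She should knock down all expressed TEAD paralogs together, then record vector and wild-type YAP cells under control and TEAD shRNA, all with doxycycline. CYR61 and ANKRD1 must fall for the run to count. At a fixed time, she should divide the YAP-minus-vector signal under knockdown by the same difference under control shRNA, checking the raw traces for baseline shifts.

A ratio near zero in healthy cells supports her legend, particularly if shRNA-resistant TEAD restores migration. A ratio around one or higher argues against it, and intermediate values suggest partial dependence or incomplete knockdown. The SRF evidence is limited to basal-type mammary cells, so an SRF shRNA arm would be needed to learn whether it applies here.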